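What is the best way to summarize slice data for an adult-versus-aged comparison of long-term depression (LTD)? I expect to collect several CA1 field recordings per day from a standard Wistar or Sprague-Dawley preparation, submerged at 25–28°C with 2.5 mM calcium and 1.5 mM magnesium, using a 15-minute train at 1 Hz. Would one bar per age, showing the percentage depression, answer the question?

Those two bars could suggest that age hardly matters while concealing a large early difference. This LTD only emerges about three hours after slicing. Between hours three and five, aged tissue produces roughly half as much as adult tissue, or less, and between hours five and seven it mostly catches up. Tag every recording with the interval from dissection to the train, and schedule both ages at comparable intervals within each period. Then draw four bars, with an adult and aged pair for each period, and test the pairs separately.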